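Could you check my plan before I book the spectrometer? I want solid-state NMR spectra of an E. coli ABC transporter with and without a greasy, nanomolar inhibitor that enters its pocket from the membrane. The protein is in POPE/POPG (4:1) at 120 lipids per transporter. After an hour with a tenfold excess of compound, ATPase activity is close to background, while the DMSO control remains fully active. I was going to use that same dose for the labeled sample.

Go ahead with that dose. A modest excess becomes doubtful when an inhibitor like yours has to pass through short, saturated lipids such as DMPC/DMPA, which can keep a protein active yet mask inhibition, possibly by admitting the compound poorly. Your POPE/POPG already approximates the E. coli inner membrane, and you have confirmed inhibition in it, so no further lipid comparison is needed. The compound makes up at most 10/(10 + 120), or about 8%, of membrane molecules. Keep the same preincubation, and record the inhibited sample alongside a DMSO reference from the same reconstitution.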